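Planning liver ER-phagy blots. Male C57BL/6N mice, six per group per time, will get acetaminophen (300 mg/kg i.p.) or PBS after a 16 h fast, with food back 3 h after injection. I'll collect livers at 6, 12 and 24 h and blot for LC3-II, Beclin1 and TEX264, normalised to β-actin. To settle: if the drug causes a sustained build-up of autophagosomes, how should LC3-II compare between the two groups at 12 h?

My first thought is the fast, since 16 h without food induces liver autophagy, including ER-phagy, and could raise these markers without any drug. But both groups fast equally, and by 12 h they have had food available for nine hours. Refeeding restores insulin and mTORC1 signalling within an hour or two, and autophagosomes normally turn over in tens of minutes. Little of the fasting signal should remain in the controls, and a shared fast cannot by itself create a difference between groups.

I also wonder whether the treated mice will actually eat, because this dose makes them ill. Poor intake could keep some starvation signalling going while the controls refeed. That would tend to widen the predicted difference, so it bears on how directly the drug acts without changing the direction I expect. Weighing the food would show whether pair-feeding is worth adding later.

Could necrosis hide the increase? At 12 h I expect substantial centrilobular damage, and a whole-liver lysate mixes dead cells with the surviving hepatocytes that accumulate autophagosomes. As a rough illustration, if a third of the lysate came from dead tissue with no LC3-II but all its actin, the survivors would need a 1.5-fold rise to break even. That is a pessimistic case, since dead cells lose actin too, so I would expect a substantial build-up to remain visible. A total protein stain would confirm that actin is behaving as a loading control.

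So, if acetaminophen causes a sustained build-up of autophagosomes, I expect LC3-II relative to β-actin to be higher in the treated livers than in the time-matched PBS livers at 12 h, seen as a stronger lower band at about 14–16 kDa. The design suits that comparison. The increase would appear whether autophagosomes form faster or clear more slowly, and I would only need a lysosomal block, such as leupeptin, to tell those apart.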